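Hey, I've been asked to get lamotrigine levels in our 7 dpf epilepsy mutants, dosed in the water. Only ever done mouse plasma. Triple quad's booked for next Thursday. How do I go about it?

Treat pooled larvae as a tiny tissue sample and use your plasma LC-MS approach on the homogenate. The main new problem is bath carryover, since a microlitre of dosing water can hold as much drug as several fish.

- Use the concentration and duration from your seizure assay. Failing that, start with 100 µM for an hour in buffered E3, with matched DMSO at 0.5% or less. Aim for five pools of ten larvae per group, including dosed siblings.
- Chill the larvae, rinse three times in ice-cold E3 within about a minute, and count them into tubes. Remove all liquid, snap freeze and store at -80 °C. Keep samples of the bath and final rinse.
- Bead homogenise in 100 µL water, then add 300 µL acetonitrile containing internal standard, ideally labelled lamotrigine. A pestle works too if you check that no intact fish remain.
- Spin at 15,000 g for ten minutes and dilute the supernatant at least fivefold in water to preserve peak shape.
- Run on C18 with water and acetonitrile containing 0.1% formic acid, in positive mode, monitoring m/z 256 to 211.
- Prepare standards and QCs in untreated larval homogenate, starting around 1 to 1,000 ng/mL. Dilute high samples with blank extract carrying internal standard.

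Include larvae dipped in drug and immediately rinsed, which shows how much signal is just carryover. If that exceeds roughly a tenth of your dosed signal, use larger rinses rather than longer ones, because drug leaks back out.

Larvae this age can clear drugs, so internal levels may sit well below the bath and even fall during a long soak. That doesn't hold for every drug or lab, so if you dose overnight, check by collecting pools at one hour too.

Report pmol per larva, with 1 ng equal to 3.9 pmol. That is whole-body exposure, so you'd need dissected brains if the question is brain penetration. If mutants are smaller, also measure protein in an aliquot taken before adding solvent.

Check today that you have fish reaching 7 dpf before Thursday, including about 150 spare for blank matrix. Collecting early and freezing is fine.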